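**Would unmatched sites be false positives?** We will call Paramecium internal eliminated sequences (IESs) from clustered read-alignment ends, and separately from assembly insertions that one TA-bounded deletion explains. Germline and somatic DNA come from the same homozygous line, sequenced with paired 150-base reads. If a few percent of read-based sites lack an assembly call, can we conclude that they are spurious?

**Accepted answer.** Strain polymorphism is the usual suspect, but your single homozygous line removes that concern.

Notice instead that your reference list has already passed a strict test. Whatever real cases that test excludes will look like another method's mistakes. Similarly, a blue-green colour rule for Pseudomonas on selective agar makes genuine brownish colonies look like background flora.

Your equivalent is two IESs separated by a few retained bases. They align as one insertion and fail because a single cut removes the spacer too. Dismissing those sites would lose two real elements apiece.

Test them as tandem pairs first. Recover the rejected insertion or reassemble locally, then search it for the somatic junction's two TAs and intervening spacer. Both parts must be TA-bounded and about 26 bp or more, and removing both must restore the somatic sequence exactly. Check spanning reads, and amplify and sequence some unmatched sites from fresh DNA.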